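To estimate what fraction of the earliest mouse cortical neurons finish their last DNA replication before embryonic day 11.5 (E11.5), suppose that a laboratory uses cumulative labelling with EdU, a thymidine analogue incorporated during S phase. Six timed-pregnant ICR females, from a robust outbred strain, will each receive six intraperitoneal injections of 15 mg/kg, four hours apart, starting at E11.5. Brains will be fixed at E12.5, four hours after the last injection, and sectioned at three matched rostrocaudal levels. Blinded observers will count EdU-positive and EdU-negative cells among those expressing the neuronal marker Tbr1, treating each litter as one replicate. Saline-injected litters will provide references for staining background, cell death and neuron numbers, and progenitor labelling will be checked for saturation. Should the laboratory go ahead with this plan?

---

The estimate rests on an unlabelled neuron having finished replication before the first injection, so we should first ask whether a dividing cell could slip between doses. EdU remains available for roughly an hour after injection, leaving gaps of about three hours. S phase in the early cortex lasts around four hours or more, so nearly every replicating cell should meet a pulse. Cells with unusually short S phases might escape, but substantial leakage would show up in the progenitor saturation check. Cells replicating only after the last pulse would have too little time to divide and become neurons. Dilution is also unimportant, because the day spans only two or three cycles and the label is repeatedly renewed.

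EdU is not harmless, and the total dose is 90 mg/kg. Any killing or delay would fall selectively on labelled cells, inflating the unlabelled fraction. If the true split were even and a tenth of labelled neurons went missing, we would measure 50 out of 95, or about 53%. A serious distortion, to 67%, would require losing half of them, which means a quarter of all the neurons. The saline comparisons of neuron number and cell death are suited to detecting damage on that scale.

Tbr1 is an imperfect boundary too, since cells born shortly before fixation may not yet express it. That would matter if we wanted a fraction of all neurons eventually produced, but the Tbr1 population present at E12.5 is a reasonable definition of the earliest ones. A few weakly positive progenitors would shift the result only in proportion to their numbers.

Finally, conception time varies by several hours, and neurogenesis progresses unevenly across the cortex. Matched section levels address the spatial gradient, while treating the six litters as replicates carries the timing variation into the reported uncertainty.

None of these risks looks both large enough to mislead us and likely to escape the existing controls. We can be fairly confident in the design, and the laboratory should go ahead as planned.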